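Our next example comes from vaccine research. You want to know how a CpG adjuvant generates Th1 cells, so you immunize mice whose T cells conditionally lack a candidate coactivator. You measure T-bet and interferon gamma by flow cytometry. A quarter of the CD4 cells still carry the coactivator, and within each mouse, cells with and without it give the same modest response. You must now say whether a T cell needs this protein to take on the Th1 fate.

Think about the loop involved. Interferon gamma promotes T-bet, and T-bet promotes more interferon gamma. To the extent that T cells provide that signal for each other, disabling most of them can drag down the rest. Two matching populations may then be failing for different reasons.

I am extending a thinly documented Th2 observation here, and NK cells or IL-12 may keep a Th1 response going. So check it. Do your undeleted cells perform as well as cells in separately immunized control mice? If so, trust the internal comparison.

If they fall short, transplant equal amounts of congenically distinct wild-type and mutant marrow into irradiated hosts, and wait at least eight weeks before immunizing. The competent fraction is one minus the product of mutant share and deletion efficiency, so it climbs from a quarter to five eighths. Exclude host cells and compare the donors in pairs, mouse by mouse. When only the mutants fail, the need is intrinsic. When both recover, the cause was probably their surroundings. When neither recovers, lower the mutant share and ask again.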